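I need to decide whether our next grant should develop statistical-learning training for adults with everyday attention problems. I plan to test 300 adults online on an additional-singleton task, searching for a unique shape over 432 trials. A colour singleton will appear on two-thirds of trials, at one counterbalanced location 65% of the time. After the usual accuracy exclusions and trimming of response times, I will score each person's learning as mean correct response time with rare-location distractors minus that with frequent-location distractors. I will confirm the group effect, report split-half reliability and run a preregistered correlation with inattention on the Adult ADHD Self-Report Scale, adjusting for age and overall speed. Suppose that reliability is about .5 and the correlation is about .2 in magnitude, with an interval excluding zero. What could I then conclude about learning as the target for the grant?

My 432 trials give about 187 frequent-location distractors, 101 rare-location distractors and 144 trials without one. If response times vary by 200 ms within a person, each difference score has an error near 25 ms. Reliability of .5 then implies a spread between people of about 35 ms, so a correlation of .2 amounts to just 7 ms per standard deviation of inattention.

What else could supply 7 ms? Chance is unlikely with a preregistered test and an interval of roughly .1 to .3. Random measurement error should weaken the correlation, and I have adjusted for age and general slowness. Location repeats favour the frequent position, but a 20 ms benefit on about four in ten of those trials adds only 8 ms altogether. It would have to vary enormously with inattention to explain my result.

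Distractibility itself is more troubling. My score is the difference between two capture costs, so it should grow with how much capture there is to reduce. If everyone learns equally well and removes 40% of the cost, someone with 100 ms of capture scores 40 ms, while someone with 120 ms scores 48 ms. That is my whole association with no difference in learning, and inattentive people could easily differ that much in capture. Adjusting for overall speed would barely touch it, and stable capture differences would also contribute to my reliability.

The sign therefore matters. Larger scores in inattentive people would fit greater capture very naturally. Smaller scores would be more suggestive of poor learning, though they still would not show that training it changes daily life.

I am fairly sure I could conclude only that the location effect is modestly associated with reported inattention. I will not build the training grant on that. I will first add an opening block with equally likely distractor locations, long enough to estimate capture reliably and independently of my score, and test whether inattention predicts the location effect once capture and its measurement error are modelled.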